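Reading hastily, I would have called a cell line useless for viral entry screens if the standard control envelope, VSV-G, couldn't get in. Yet some such lines admit other envelopes, probably because only VSV-G's route is blocked. Filtering on that control loses real positives, and dividing by it inflates scores.

My yeast reading is similar. Repair is scored as colonies from a broken plasmid over colonies from an unbroken one. In cells short of the helicase Pif1, an unbroken plasmid with telomere repeats can yield nothing, probably owing to the repeats. Both controls are sensitive to the very difference being studied.

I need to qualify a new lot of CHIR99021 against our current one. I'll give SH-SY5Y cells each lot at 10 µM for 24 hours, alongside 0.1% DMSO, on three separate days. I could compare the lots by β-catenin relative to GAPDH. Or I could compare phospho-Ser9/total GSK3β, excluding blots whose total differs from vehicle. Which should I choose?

My second option both filters on and divides by a protein that the compound binds. If such a benchmark sinks under treatment, the filter removes informative samples and the division exaggerates the rest. Total GSK3β would be my VSV-G or unbroken plasmid. I could exclude blots because a lot was working, or credit it with phosphorylation that was only a smaller denominator. The match is imperfect in one respect: the yeast workers need only swap their control, whereas I should change my numerator too, since this drug acts without Ser9 phosphorylation.

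I'll use β-catenin. With this exposure, CHIR99021 brings down the level of GSK3β as well as its activity, so a fainter total band is no reason for exclusion. I'll normalise all three bands separately to GAPDH, then to that day's DMSO. With loading comparable, the new lot must raise β-catenin beyond vehicle variation and about as much as the current lot does. Phospho-Ser9 and total GSK3β will go in the record as separate numbers.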